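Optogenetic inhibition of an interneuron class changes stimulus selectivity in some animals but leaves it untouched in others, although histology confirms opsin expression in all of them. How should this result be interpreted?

Most likely the interneurons were suppressed more effectively in some animals than in others. Histology shows that opsin is present, but not that cells were silenced where you recorded, so the unaffected animals are not yet true negatives.

I would consider these explanations in order:

- Effective dose differed with expression, fiber placement or recording depth. Plot each animal's selectivity change against its light-evoked firing change, using separate trials. A common trend supports this, and calls for titrating light per animal.
- Sampling differed. Match layers, baseline selectivity and trial counts, then use a mixed model to ask whether animals vary more than noise predicts.
- Cortical state differed. Split trials by arousal. Excessive disinhibition, even during calibration, may also leave cortex persistently bursty, disrupting both conditions. This doesn't happen in every preparation, so compare no-light bursting and responses before and after the first exposures.
- The metric is misleading. Added firing lowers many selectivity indices without changing tuning shape, so fit light against no-light responses to separate offset from gain.

If animals with verified, comparable suppression and healthy responses still differ, the contribution of these cells probably does depend on circuit or behavioral context.

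For now, report every animal and describe the effect as variable. Next time, record from opsin-expressing cells to confirm suppression, interleave three modest light levels found by working up from dim, and include opsin-free controls. If interneurons are hard to isolate, disinhibition of their neighbors is a reasonable proxy.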